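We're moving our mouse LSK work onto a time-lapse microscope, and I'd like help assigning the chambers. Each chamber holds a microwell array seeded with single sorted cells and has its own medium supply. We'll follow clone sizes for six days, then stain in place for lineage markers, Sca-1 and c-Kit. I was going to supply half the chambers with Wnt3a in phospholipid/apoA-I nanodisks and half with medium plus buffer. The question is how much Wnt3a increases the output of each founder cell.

Give a third of the chambers empty nanodisks, and use those as the reference for Wnt3a. Prepare them beside the loaded disks from the same ingredients, match the disk dose, and equalize any residual detergent. Keep buffer chambers as well, and image all three conditions through day six.

In bulk cultures of mouse LSK cells, empty preparations increase both total and absolute LSK numbers over that period. A microscope records a carrier-driven division just as it records a Wnt3a-driven one, so your two-way split couldn't separate them. Nor would an early β-catenin stain, because empty disks produce no measurable rise at 24 hours even though they go on to expand the culture.

Single founders may respond differently from bulk cultures, and the buffer chambers let you find out. For each chamber, calculate total cells and LSK cells per founder seeded, instead of relying on the percentage that stains as LSK. Consistently higher output with empty disks than with buffer means your carrier preparation is active. Quote loaded-disk output minus empty-disk output as the Wnt3a effect.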